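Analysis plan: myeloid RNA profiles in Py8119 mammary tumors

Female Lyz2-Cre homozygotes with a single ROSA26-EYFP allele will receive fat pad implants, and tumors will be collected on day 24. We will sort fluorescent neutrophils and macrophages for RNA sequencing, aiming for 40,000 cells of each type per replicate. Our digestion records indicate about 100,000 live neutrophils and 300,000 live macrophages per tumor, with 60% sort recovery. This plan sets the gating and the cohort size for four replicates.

Size the cohort using labeled fractions of 0.2 for tumor neutrophils and 0.5 for tumor monocytes, macrophages and CD11b+ dendritic cells. Borrowing the 60–80% typical of healthy circulating or splenic neutrophils could overstate our yield three- to fourfold. Labeling depends on location, and a second Cre allele cannot be relied on to compensate.

**Pilot.** Because the starting values derive from a single model and other laboratories' findings are mixed, we will replace them with day 24 measurements for every tissue and genotype. We will define live populations by surface markers before examining EYFP. A Cre-negative tumor-bearing mouse will set the positive boundary for each population.

**Reference tissues.** Each pilot animal will also supply blood and lung. We expect lung neutrophils to be better labeled than those in the tumor. If alveolar macrophages are almost all positive, we will accept that the driver and reporter function, even if the tumor signal is sparse.

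**Animal numbers.** Yield per mouse is live target cells × labeled fraction × sort recovery. For neutrophils, this is 100,000 × 0.2 × 0.6 = 12,000. Dividing 40,000 by 12,000 and rounding up gives four mice per replicate, or sixteen in total. Macrophages should yield 90,000 per mouse and will not be limiting.

**Recombination.** We will test genomic DNA from sorted positive and negative cells by PCR. An intact stop cassette in negative cells will indicate absent recombination, whereas an excised cassette will point to weak fluorescence. Any floxed allele added later will get its own assay.

**Interpretation.** We will describe the profiles as those of reporter-positive cells, which may differ from their unlabeled neighbors. Claims about tumor neutrophils as a whole will require a sort based only on surface markers.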